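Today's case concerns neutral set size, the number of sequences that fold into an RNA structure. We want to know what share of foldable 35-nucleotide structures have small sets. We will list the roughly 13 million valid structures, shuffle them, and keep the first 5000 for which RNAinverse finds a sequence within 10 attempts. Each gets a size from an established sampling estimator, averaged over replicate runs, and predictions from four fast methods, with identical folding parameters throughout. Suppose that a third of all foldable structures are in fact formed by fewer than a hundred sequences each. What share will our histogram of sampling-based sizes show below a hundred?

We might expect a third, since we shuffled the list and 5000 is a large sample. However, a structure enters our histogram only if RNAinverse finds a sequence for it, and that depends on the very quantity we are measuring.

A 35-nucleotide structure with ten base pairs has roughly 6 × 10^16 compatible sequences. RNAinverse searches these by local improvement, which is far better than guessing, but ten attempts will usually miss a target of fewer than a hundred. Structures with billions of solutions are found much more readily. We therefore discard most small-set structures along with the unfoldable ones and fill their places with easier cases. Replicating the estimator and matching folding parameters cannot restore structures we never kept.

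Our histogram will show far less than a third below a hundred, possibly almost none, although we cannot calculate the exact share from these facts. Rerunning rejected structures with many more attempts would reveal some of the missing tail. As it stands, the histogram describes only the structures that RNAinverse readily solves.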